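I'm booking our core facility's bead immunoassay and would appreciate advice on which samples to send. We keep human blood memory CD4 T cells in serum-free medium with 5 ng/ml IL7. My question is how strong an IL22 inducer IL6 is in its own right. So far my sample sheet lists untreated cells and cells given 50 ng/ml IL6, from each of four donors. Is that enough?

Add samples cultured without IL7 before you add anything else. Your sheet measures IL6 acting together with IL7, and any IL22 that needs both will remain after you subtract the untreated value, however low it is. Such cooperation is documented in one mouse line, so treat it as an open question in human cells.

Rinse each donor's cells well and prepare the cytokines in IL7-free medium. Set up 0, 1, 10 and 50 ng/ml IL6 at both zero and 5 ng/ml IL7. The lower doses matter because your top dose might saturate the response. Give each series a positive control, such as CD3/CD28 stimulation.

Harvest after a day and record live cell numbers for every well. Subtract each series' own baseline, then compare the increases within donors, both as concentrations and per live cell. The IL7-free increase answers your question, and a consistent excess with IL7 suggests synergy, provided the deprived cells remain healthy and responsive. If they don't, retain minimal IL7 and say so. One day may be too early to rule synergy out.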